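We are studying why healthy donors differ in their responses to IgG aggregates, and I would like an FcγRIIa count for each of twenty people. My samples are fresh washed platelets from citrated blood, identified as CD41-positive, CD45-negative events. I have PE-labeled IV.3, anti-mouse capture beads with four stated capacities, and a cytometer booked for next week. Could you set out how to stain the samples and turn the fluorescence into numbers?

You can use ordinary saturating IV.3 staining. That approach overcounts on cells that also carry FcγRIIb, such as basophils, because IV.3 binds both receptors at high concentrations. Those cells need pre-blocking with unlabeled aglycosylated 2B6. Platelets lack FcγRIIb, so there is nothing for 2B6 to cover, and you can leave it out.

1. Handle the fresh platelets gently in a buffer that limits activation, and use the same timing and temperature for every donor.
2. Titrate IV.3 on both platelets and beads, and choose a concentration on the plateau for both. Saturated beads do not prove that the platelets are saturated.
3. If you use an Fc block, compare staining with and without it first, because some products and serum can compete with detection.
4. Stain a fixed number of platelets with IV.3 and your gating antibodies for about 20 minutes, then wash. Prepare a fluorescence-minus-one tube containing everything except IV.3.
5. In each run, stain the beads with the same IV.3 concentration and acquire them at the same PE detector settings.
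6. Gate single CD41-positive, CD45-negative events. This excludes platelets stuck to leukocytes, whose receptors would add to the signal.
7. Fit log binding capacity against log median fluorescence for the beads, and confirm that the stained platelets fall within the calibrated range.
8. Convert the stained and fluorescence-minus-one signals separately, then subtract the background value from the stained value.
9. Report antibody-binding sites per platelet. One antibody can bind two receptors, so the receptor number may be up to twice as high.

Findings on IV.3 cross-reactivity vary among labs. If you later extend this work to leukocytes, check it yourself by staining B cells with and without 2B6. For your present samples, the background-corrected count can be read as FcγRIIa binding sites.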